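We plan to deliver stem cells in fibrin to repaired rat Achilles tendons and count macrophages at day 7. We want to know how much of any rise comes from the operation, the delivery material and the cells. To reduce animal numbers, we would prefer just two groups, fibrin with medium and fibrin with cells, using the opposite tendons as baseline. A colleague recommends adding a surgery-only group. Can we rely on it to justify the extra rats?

Write each group's mean count as baseline B plus increments for surgery S, implant I and cells C:

Opposite tendon ≈ B
Fibrin with medium = B + S + I
Fibrin with cells = B + S + I + C

Subtraction yields C, but only the sum S + I. Assuming I = 0 is unsafe: buffer-soaked collagen beside the rat spine recruits macrophages beyond surgery alone, and fibrin might too. Identical surgery without an implant supplies B + S, which isolates I within sampling error. Keep that group, starting with about five rats.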